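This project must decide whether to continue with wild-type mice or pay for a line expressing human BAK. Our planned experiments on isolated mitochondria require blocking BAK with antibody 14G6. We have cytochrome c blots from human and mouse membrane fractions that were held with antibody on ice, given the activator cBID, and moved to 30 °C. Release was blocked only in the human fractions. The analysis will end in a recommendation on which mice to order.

We will treat the mouse result as inconclusive. Slowly binding orthologs can remain free on ice and then activate irreversibly before the antibody catches up. Before ordering, we will pre-incubate both species' fractions with 0.1 mg/mL 14G6 for 30 minutes at 30 °C, alongside ice, and only then add cBID. Warmed samples lacking cBID, with and without antibody, will control for heat-induced release. If warming improves both native gel shift and inhibition, and the block is sufficient, we will keep wild-type mice. Otherwise, we will try longer incubation, then more antibody, before switching.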